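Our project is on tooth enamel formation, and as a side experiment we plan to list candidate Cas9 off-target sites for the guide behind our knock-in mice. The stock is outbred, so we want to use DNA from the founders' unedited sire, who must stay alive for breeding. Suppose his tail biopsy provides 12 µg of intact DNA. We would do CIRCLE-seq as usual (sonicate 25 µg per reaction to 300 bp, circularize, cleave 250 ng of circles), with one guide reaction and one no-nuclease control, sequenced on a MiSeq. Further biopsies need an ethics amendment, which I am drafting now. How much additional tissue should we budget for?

Taken as written, two reactions at 25 µg need 50 µg, leaving us 38 µg short. That is a little over three more biopsies at the same yield, so four in practice, which is a lot to ask of a breeding male for a side experiment. Yet the two cleavage reactions consume only 500 ng of circles, about 1% of the input, so we should ask where the rest goes.

It is not needed for coverage. At roughly 3 pg per haploid genome, 250 ng represents about 80,000 copies. The large input pays for the preparation: sonication sets the fragment size, but also leaves ragged ends requiring repair, tailing and adapter ligation, with losses at each step and cleanup, before an inefficient circularization. Tn5 tagmentation fragments the DNA and attaches adapters together, and the CHANGE-seq version of this assay uses it to make circles for the same kind of cleavage readout. From memory, it needs about 5 µg per reaction, which would put both reactions within our 12 µg.

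Tn5 has some insertion bias, but with so many overlapping fragments that is unlikely to matter much for a candidate list, and our no-nuclease control still identifies background from linear DNA. We also keep the sire's own variants, which we would lose by substituting another outbred mouse, and avoid the chimeras and uneven coverage of whole-genome amplification.

The remaining risk is circle yield, because our margin is small and rests on a recalled figure. We should confirm the input requirement before using any of his DNA, then rehearse the preparation on spare mouse DNA to see that 5 to 6 µg gives at least 250 ng of circles. On that basis, we should switch to tagmentation and budget no additional tissue, holding back the amendment unless the rehearsal falls short.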